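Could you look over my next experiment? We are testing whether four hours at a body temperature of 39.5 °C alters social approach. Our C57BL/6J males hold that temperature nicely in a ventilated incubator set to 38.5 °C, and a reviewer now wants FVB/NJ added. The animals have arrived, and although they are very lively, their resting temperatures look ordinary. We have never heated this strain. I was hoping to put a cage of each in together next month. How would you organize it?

Plan on separate runs, and find the FVB/NJ setting by working upward from about 33.5 °C. The air temperature that produces a given body temperature can differ by about 5 °C between strains. C58/J, for example, needs only about 33.5 °C and goes above 40 °C at your setting, although it rests cooler than C57BL/6J. Ordinary baselines therefore tell you little, and trimming one degree may be far too little. I do not know what FVB/NJ needs. Liveliness is a reason for caution, though its role in overheating is untested.

1. Agree the increments and stopping rules with your veterinarian, and implant transponders at least three days ahead.
2. Put two or three pilot mice in at 33.5 °C, with humidity near 30%.
3. Scan them every five minutes until readings settle, then at least every twenty minutes.
4. If they plateau below target, raise the air by 0.5–1 °C and wait for the next plateau. Lower it when the warmest mouse approaches 40 °C. Take out and cool any mouse that reaches 40.5 °C or looks distressed.
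5. Adopt a setting once every individual stays at 39.5 ± 0.5 °C for the four hours. An average can hide an overheating animal.
6. In all sessions, inject 0.5 ml of saline at zero, two and four hours. Unheated controls get it too.
7. Finish with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature, since sudden cooling risks rebound hypothermia.
8. Begin social testing once temperatures are back at baseline and the short bout of grooming has ended.

In the paper, give both incubator settings and explain that the strains were matched on body temperature. State the probe site, because subcutaneous and deep readings can differ. My strain figures come from young adult males in a single laboratory, so trust your own traces, and recheck if you change incubator, humidity, sex or age.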